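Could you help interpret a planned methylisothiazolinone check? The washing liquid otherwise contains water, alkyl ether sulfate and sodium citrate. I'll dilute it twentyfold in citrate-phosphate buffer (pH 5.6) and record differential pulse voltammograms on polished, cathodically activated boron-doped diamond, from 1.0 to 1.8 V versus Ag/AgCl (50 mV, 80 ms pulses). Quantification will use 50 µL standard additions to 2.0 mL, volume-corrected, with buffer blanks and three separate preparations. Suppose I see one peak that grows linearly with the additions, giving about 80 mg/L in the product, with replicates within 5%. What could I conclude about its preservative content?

The obvious reading is that the liquid contains about 80 mg/L of methylisothiazolinone. That corresponds to 4 mg/L, or about 35 µmol/L, in the cell, a reasonable level to measure by differential pulse voltammetry on boron-doped diamond.

The other ingredients could undo that reading in two ways. They could change the sensitivity, for example if surfactant adsorbed on the electrode or held some analyte in micelles. Standard addition handles this, because the added and original methylisothiazolinone experience the same matrix. Each addition changes the volume by only about 2.5%, which you correct for, and the linear response indicates that sensitivity stays steady through the series.

Alternatively, something could oxidise at the same potential and add its current to the peak. Standard addition would not correct that, and neither a single peak nor close replicates would exclude it. It would be a real concern in a product containing parabens or oxidisable fragrances, but it requires such a compound to be present, and your formulation has none. Alkyl ether sulfate has no readily oxidised group that would give a peak in this window. Citrate is already a main component of your buffer, so its background appears in the blank, and the product adds comparatively little after twentyfold dilution. That dilution into buffer also keeps the product's salts from appreciably shifting the pH or conductivity.

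With these ingredients, the straightforward reading holds. You could conclude that the washing liquid contains about 80 mg/L of methylisothiazolinone, equivalent to 0.008% w/v or 0.70 mmol/L, with separate preparations agreeing to within about 4 mg/L.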